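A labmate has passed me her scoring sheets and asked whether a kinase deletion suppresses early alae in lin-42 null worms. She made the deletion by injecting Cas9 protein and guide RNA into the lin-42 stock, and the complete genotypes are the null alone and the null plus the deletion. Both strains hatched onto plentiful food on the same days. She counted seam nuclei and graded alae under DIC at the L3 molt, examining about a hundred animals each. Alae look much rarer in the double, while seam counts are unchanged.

When alae disappear but seam numbers hold, I ask what else entered the strain. Integrated multicopy reporters such as scm::gfp or mlt-10::gfp can suppress precocious alae in a lin-42 null, and a gene can get the credit if only one strain carries the array. These genotypes contain no reporter, however. She did everything by DIC in unmarked animals, so there is no marker effect to test and the direct comparison is appropriate.

Feeding and stage were matched as well. I will tabulate absent, partial and complete alae for each genotype and run Fisher's exact test twice, first for any alae against none, then for complete alae against everything else. Each fraction gets a confidence interval. With her sample size, even a value near one half will be known to about ten percentage points.

If the tests bear out the apparent drop, I will tell her that the deletion strain shows suppression of precocious alae, with no detected change in seam cell number. The sheets already contain what that analysis needs.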